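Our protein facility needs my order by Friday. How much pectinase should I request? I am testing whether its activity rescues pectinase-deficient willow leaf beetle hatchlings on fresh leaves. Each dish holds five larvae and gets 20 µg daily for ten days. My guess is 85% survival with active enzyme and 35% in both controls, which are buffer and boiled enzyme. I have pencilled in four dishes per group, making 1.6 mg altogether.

Request about 8 mg provisionally, because you need more dishes. Larvae that cannot open leaf cells can gain real nourishment from a little surface protein, so your boiled group may well outlive the buffer group. Plan on the midpoint, 60%. Also buy albumin for a fourth group at 20 µg daily. Albumin against buffer will measure the protein benefit, while active against boiled will measure catalysis.

For survival proportions p₁ and p₂, 80% power at two-sided α = 0.05 requires about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² larvae per group. That is 47 for 60% versus 85%, and 59 for 35% versus 60%. Assuming a within-dish correlation of 0.1, multiply 59 by 1 + (5−1) × 0.1, giving 83 larvae, or 17 dishes.

The two pectinase groups then consume 2 × 17 × 10 × 20 µg = 6.8 mg. The remainder covers activity checks and losses.

The midpoint rests on thin evidence, so pilot both protein controls if you can. If they sit nearer 50%, detecting their benefit would almost triple your order.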